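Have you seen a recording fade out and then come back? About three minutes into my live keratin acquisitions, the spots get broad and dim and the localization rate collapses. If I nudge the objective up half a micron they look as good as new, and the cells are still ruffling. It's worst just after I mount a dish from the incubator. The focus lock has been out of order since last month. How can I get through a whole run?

This is thermal focus drift. Recovery on refocusing rules out bleaching as the main cause, and the ruffling suggests healthy cells. A warm dish on a cooler stage and oil objective shifts as the temperatures equalize, and half a micron is enough to lose most localizations.

Turn on the microscope, stage incubator and objective heater at least an hour ahead, preferably two. The objective matters most because it draws heat through the oil. Keep the oil and imaging medium at the same temperature, clamp the dish firmly, and wait 15 to 20 minutes after mounting with the laser off. Leave the lid on and block drafts. Without heaters, let the dish settle to room temperature for about 30 minutes, if your experiment tolerates slower keratin dynamics.

Before recording, focus on a bead stuck to the glass and watch it at low power for the length of a run. Aim for less than about 100 nm of axial movement. Drift that slows is just settling. If it oscillates, suspect heater or air conditioning cycles, and if it continues steadily, check the dish clamp and focus drive for creep.

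If some drift remains, record in blocks of 30 to 60 seconds and refocus between them. Sparse 100 nm fluorescent beads, attached before plating, give you a reference, and software autofocus in Micro-Manager can automate this with a motorized focus. Note the offset from the beads to your keratin plane so you can return to it. The same beads let you correct lateral drift, which is safer than cross-correlating moving filaments. If the drift is reproducible, a programmed z ramp also works, starting near your observed 0.15 to 0.2 µm per minute and adjusting as it slows.

Your existing recordings are probably usable up to where the fitted spot width starts rising. Do chase the focus lock repair, since runs beyond about ten minutes will be hard to hold unattended.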